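A materials chemist would ordinarily take the metal detected in a peptide aggregate to be peptide-bound. When aggregates form in excess lanthanide salt, however, X-ray scattering probably also counts trapped salt, and the ions per peptide can be greatly overstated.

Physiologists meet a similar difficulty in germ-free mice. Magnetic resonance scores some contents of the enlarged caecum, a gut pouch, as fat, so dissected fat depots are the better guide. Each instrument responds to more than the quantity named in its output.

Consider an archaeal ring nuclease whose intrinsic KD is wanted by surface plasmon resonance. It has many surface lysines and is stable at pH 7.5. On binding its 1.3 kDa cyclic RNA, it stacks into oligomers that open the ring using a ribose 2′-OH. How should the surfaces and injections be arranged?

The output named "dissociation" includes any departure of mass. On a crowded surface, protomers probably assemble and release cleavage products, which swell the off-rate as salt swells the metal count and gut contents the fat. Nothing can be dissected out afterwards, so the extra contribution must be prevented.

Although stacking might be expected to tighten binding, no such effect is evident, and dense coupling can make KD about fifty times too high. The evidence is limited to one protein. Amine-couple six twofold dilutions starting at 1 µM. On each, inject 0.1 to 200 nM native ligand in threefold steps, and repeat with a fully 2′-fluoro analogue shown by HPLC to resist cleavage. Plot KD against immobilised protein, and accept the native ligand's low-density plateau if the analogue matches it.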